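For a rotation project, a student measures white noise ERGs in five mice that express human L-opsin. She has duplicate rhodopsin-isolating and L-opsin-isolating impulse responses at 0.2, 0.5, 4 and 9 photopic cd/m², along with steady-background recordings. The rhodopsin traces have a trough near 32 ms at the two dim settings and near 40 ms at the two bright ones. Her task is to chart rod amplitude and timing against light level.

**1. Has the rod response slowed in brighter light?**

The troughs do not establish that. Between roughly 2.5 and 10 cd/m², rhodopsin stimulation can evoke a cone-like waveform of reversed sign, only slightly smaller than the directly driven cone response. Its 40 ms trough is an inverted P1, which ordinary peak picking mistakes for the rod N1.

**2. What should she do before measuring anything?**

She should determine each trace's polarity. After confirming that cross-correlation used pigment excitation and that the signal exceeds noise, she should compare it with her 0.2 cd/m² rod trace and with the same level's L-opsin trace multiplied by −1. A positive lobe near 15 ms and a strong positive correlation with the latter indicate inversion. Squaring r would discard the sign. Laboratories have had mixed results, so she must test this at every level.

**3. What goes on her chart?**

Only levels with the normal rod shape belong there. Inverted responses get a separate figure, as recorded. Flipping them or plotting zeros would misrepresent rod behaviour.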